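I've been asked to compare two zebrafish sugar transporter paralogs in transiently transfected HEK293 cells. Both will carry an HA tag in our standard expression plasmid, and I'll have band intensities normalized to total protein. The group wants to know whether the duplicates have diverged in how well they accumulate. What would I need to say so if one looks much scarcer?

I'd need a second vector. In rat 832/13 cells, a large gap between human G6PC1 and G6PC2 closes when both change backbone, so our plasmid could likewise be holding back one transporter.

I'll put both, tags unchanged, into another high-expression vector and transfect all four constructs side by side, at normal and reduced doses, from two preps each. Blotting lysate dilutions will give me loading-corrected ratios. If the gap narrows at both doses, I'll call it vector-dependent and switch. Narrowing only at the higher dose suggests a ceiling. If it holds, I'll measure mRNA and turnover.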